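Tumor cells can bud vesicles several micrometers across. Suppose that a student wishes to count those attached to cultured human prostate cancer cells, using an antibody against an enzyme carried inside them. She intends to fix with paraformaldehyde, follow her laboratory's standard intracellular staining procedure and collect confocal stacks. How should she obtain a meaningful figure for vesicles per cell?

Fixation does not guarantee attachment. In one macrophage line, even dilute detergent removes large vesicles from fixed cells, which is reason to check these cultures.

She should count vesicles on the same fixed cells by transmitted light before and after staining. With identical gentle washes, she compares her standard detergent, PBS alone, and 0.0015% SDS plus 0.0006% Triton X-100 in PBS (8 minutes, room temperature).

If her detergent preserves vesicles, she keeps it. If the trace mixture preserves more and stains inside them, she adopts it. Equal losses in PBS call for gentler handling. She then reports stained counts as minimum values.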